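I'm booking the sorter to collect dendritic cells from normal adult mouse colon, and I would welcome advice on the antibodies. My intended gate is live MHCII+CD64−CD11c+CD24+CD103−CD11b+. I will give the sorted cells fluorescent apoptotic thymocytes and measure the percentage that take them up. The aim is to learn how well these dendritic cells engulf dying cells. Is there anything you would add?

Add CD14 and CD26, with a CD26 isotype control, and plot them against each other within your final gate. That gate includes CD14+CD26− macrophages that lack CD64, F4/80 and CD88. They are more phagocytic than the CD14+ dendritic cells beside them, and you would credit their uptake to dendritic cells. Excluding all CD14+ cells would remove the macrophages but also discard those dendritic cells, which are CD26+. Sort CD14−CD26+ conventional dendritic cells, CD14+CD26+ dendritic cells and CD14+CD26− macrophages into separate tubes, and measure uptake in each.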